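Sequencing RNA lets zoologists collect coding sequences without tackling a whole genome. Spiders kept for years in 95% ethanol at room temperature look useless for this, yet can supply thousands of genes. Drying probably slows decay, and overlapping fragments are enough.

Detergent gels sort proteins by size, and ought to strip away bound DNA, which the fixative glutaraldehyde barely reacts with. Nevertheless, short labelled DNA travels with the mildly fixed protein p53, for unknown reasons. Each measurement needs only a remnant, and that remnant endures.

**Exercise**

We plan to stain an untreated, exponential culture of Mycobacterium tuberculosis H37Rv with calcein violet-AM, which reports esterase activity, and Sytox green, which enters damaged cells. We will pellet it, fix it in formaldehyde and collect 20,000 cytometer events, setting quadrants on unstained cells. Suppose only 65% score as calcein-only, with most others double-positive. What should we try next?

**Solution**

A destructive treatment separates labelling from detection. Such treatments attract blame even when the label comes through intact. Here formaldehyde corresponds to the long storage or the detergent, and the dyes to the surviving nucleic acid. Adding dye or washes would chase a presumed loss, while accepting 65% would probably undercount live cells by 25–30 points.

The analogies supply neither a mechanism nor a number. It is a particular finding, from one laboratory, that healthy H37Rv reads about 90–95% calcein-only and 0–5% Sytox-only after fixation. Live cells carry some Sytox background, which unstained cells lack, so try regating first. Keep the calcein threshold, extend a polygon around the entire stained live cluster, and place the dead gate around stained, heat-killed cells. Mixtures containing 0, 25, 50, 75 and 100% killed cells should then return those proportions.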